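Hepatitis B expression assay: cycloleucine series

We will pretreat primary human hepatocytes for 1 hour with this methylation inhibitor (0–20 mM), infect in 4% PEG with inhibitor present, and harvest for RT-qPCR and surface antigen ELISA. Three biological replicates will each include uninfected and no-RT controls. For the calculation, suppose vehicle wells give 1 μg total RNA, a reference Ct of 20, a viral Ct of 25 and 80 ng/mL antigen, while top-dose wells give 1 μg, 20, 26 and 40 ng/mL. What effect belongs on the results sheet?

The viral Ct lies five cycles above the reference in vehicle wells and six above it at the top dose. The ΔΔCt is therefore 1, giving a relative abundance of 0.5 at near-perfect amplification efficiency. Antigen gives the same ratio, 40/80.

If that halving proved misleading despite clean controls, toxicity would be the first suspect, since neither uninfected nor no-RT controls test whether 20 mM cycloleucine harms infected cells. Explaining the result by cell loss would require about half the hepatocytes to disappear. That should roughly halve the RNA recovered, yet both wells yield 1 μg, and the unchanged reference Ct argues against a general collapse of messenger RNA. This reasoning would weaken if 1 μg were merely an equalised reaction input, but as a yield per well it makes gross toxicity unlikely.

Residual inoculum is another possibility that uninfected wells cannot reveal, because PEG promotes adhesion of viral particles and antigen. With ordinary washing, medium changes and harvest after several days, newly made material should dominate. Similar residue in both groups would also shrink a real difference rather than create one.

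The remaining blind spot is timing. Cycloleucine is present during inoculation, so fewer established infections could give the same numbers as less expression per infected cell. It also lowers S-adenosylmethionine broadly. These facts limit the mechanism that can be claimed, but leave the measured effect intact.

The results sheet should record an approximately 50% reduction in both normalised HBV RNA and surface antigen at 20 mM cycloleucine relative to vehicle: RNA at 0.50-fold and antigen at 40 versus 80 ng/mL, with total RNA yield and reference Ct unchanged. The entry should state that treatment began before infection, without assigning the effect specifically to viral RNA methylation.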